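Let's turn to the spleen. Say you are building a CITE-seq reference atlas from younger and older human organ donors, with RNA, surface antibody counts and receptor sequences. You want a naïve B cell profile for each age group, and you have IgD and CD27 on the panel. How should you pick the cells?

Start with IgD+ CD27−, then check the receptors. In human blood CITE-seq, that gate can capture many memory-classified cells, although labs get differing answers and fluorescence sorts look much cleaner. For spleen, it's a risk, and redrawing the same plot won't settle it.

Take a few donors of each age and compare heavy-chain mutations and isotypes against their memory cells. If both groups are unswitched and essentially unmutated, keep your gate. If memory-like sequences are common, review the staining and build your profiles from cells classified using RNA, protein and receptors together.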